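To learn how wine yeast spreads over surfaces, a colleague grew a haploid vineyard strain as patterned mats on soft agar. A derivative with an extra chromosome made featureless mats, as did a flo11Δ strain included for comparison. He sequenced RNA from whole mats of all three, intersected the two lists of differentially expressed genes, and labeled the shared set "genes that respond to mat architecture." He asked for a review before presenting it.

Yeast can lose its visible structure with very little change in expression, whereas deleting FLO11 can disturb many genes. These include TEC1 and MGA1, which regulate FLO11 itself. An aneuploid that represses FLO11 may therefore resemble the deletion for reasons unrelated to architecture. So far, he can claim only that deleting FLO11 reproduces the shared changes.

The most valuable addition is a featureless mutant that keeps expressing FLO11. He should delete CIS3 in the euploid parent, and try other structural genes if the pattern persists. He should then sequence two independent isolates each of that mutant and flo11Δ, together with the parent and aneuploid, and verify that the new control retains most of its FLO11 transcript.

All log2 fold changes should be relative to the parent. The duplicated chromosome must be omitted from normalization, and its log2 values reduced by one in the aneuploid.

Among equally featureless mutants, the one with the smallest response best estimates the effect of architecture. A true response to flattening should occur in all of them, though even the quietest may have side effects. He should plot each deletion against the aneuploid and compare the sizes of the largest changes, as very different controls can give similar genome-wide correlations.

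Only genes that shift comparably in every featureless strain remain candidates for his label. Those shared with flo11Δ but missing from the quiet control are consistent with reduced Flo11, if FLO11 is down in the aneuploid. Some may help cause the flattening. Those unique to the aneuploid suggest other effects of its genotype.

Support for cis3Δ comes from ordinary colonies of one background, so he must validate it in mats, including their rims. Pooling a whole mat can also hide local responses. Flo11 signaling is only inferred, and restoring FLO11 expression in the aneuploid would help test whether its repression drives the overlap.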